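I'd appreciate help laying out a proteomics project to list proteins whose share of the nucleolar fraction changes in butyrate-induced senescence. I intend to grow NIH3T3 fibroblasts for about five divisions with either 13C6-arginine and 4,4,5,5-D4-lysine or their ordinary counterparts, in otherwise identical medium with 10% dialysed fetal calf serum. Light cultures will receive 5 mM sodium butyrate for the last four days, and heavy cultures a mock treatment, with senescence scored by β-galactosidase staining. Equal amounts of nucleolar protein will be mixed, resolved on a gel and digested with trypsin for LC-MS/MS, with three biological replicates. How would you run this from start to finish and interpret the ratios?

Your readout is the relative intensity of light and heavy versions of each peptide, so consider what besides butyrate could separate them. Dialysed serum can alter growth, but both arms receive it, and these isotopes barely affect metabolism. To create false hits, the label itself would have to shift particular nucleolar proteins by tens of percent, which is unlikely. Your staining will show whether senescence develops in this medium.

Incomplete labelling and conversion of arginine to proline could both inflate light/heavy ratios. Five doublings leave roughly 3% old protein before turnover, so if butyrate changed nothing, ratios would sit near 1.06 or closer to one, which normalisation largely removes. Conversion affects only proline-containing peptides and is easily checked. Neither should obscure substantial changes.

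I would grow both populations with about 200 mg/L unlabelled proline and confirm over 95% incorporation in a heavy-only digest. Treat for four days, keeping the mock cultures subconfluent, and stain parallel dishes. Isolate nuclei by hypotonic lysis and Dounce homogenisation, sonicate, and pellet nucleoli through sucrose, handling both arms together. Check for comparable fibrillarin enrichment and tubulin depletion. Mix equal protein, run the gel, slice, reduce, alkylate and digest. Search with Arg +6.020 and Lys +4.025 at 1% false discovery rate, integrating whole peaks because deuterated peptides elute slightly early. Require at least two quantified peptides per protein.

The design will give you the list you want. Median-centre the log2 light/heavy ratios and select proteins with consistent, statistically supported changes across the three replicates, using about 1.5-fold as a working threshold. A ratio of two means that a protein's share of the nucleolar fraction doubled in butyrate-treated senescent cells, 0.5 means that it halved, and one means no change. These are shares of the fraction, so they need not track amounts per cell.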